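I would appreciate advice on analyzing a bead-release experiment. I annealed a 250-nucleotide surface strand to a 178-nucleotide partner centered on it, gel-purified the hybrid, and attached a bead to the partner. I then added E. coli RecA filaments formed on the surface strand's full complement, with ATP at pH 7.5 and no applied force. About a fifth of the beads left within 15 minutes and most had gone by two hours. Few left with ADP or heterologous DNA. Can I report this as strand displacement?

A bead leaves when the incoming strand takes over the anchored strand and frees the partner that carries it. Some beads also leave because an attachment fails, and your controls estimate that loss. Release well above those controls is therefore normally read as displacement, and that reading is right here.

The substrate would be a concern if both target strands were the same length and fully paired. Short blunt targets scarcely react in force-free bead assays at this pH, so the few departures could be mostly background. Your strands differ by 72 nucleotides, however, and centering leaves 36 unpaired at either end, all complementary to the invader. That arrangement supports exchange, and modest early release that builds over hours is expected.

Go ahead with the ordinary analysis. At each time, divide the beads lost by the number initially tethered. Plot the reaction and controls together, with uncertainty estimated from independent chambers. Report the excess as homology-dependent displacement on this construct, and give both strand lengths in your methods.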